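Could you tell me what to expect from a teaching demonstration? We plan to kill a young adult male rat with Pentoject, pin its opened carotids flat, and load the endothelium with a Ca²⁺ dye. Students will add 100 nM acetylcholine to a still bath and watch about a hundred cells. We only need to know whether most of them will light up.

Movement is the usual worry when imaging arteries, but pinning yours flat should take care of that.

I paused instead over the drug that reaches the tissue before you do. Products sold under one generic name can differ in ways that the name doesn't capture, so a result can belong to the brand and be credited to the biology. Yours is such a product. Pentoject, unlike the pentobarbital formulation Euthatal, can almost abolish the endothelial Ca²⁺ response to flow, even after washing. For a flow experiment, I would tell you to use CO₂ or validate the product against flow itself.

To mislead you, though, the suppression has to affect the response you are asking about. Flow seems to make the endothelium release its own acetylcholine, whereas your students will supply it directly, and that response survives Pentoject. Your arteries may well be unable to respond to flow without changing what the class sees. Go ahead as planned, and expect roughly nine cells in ten to light up.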